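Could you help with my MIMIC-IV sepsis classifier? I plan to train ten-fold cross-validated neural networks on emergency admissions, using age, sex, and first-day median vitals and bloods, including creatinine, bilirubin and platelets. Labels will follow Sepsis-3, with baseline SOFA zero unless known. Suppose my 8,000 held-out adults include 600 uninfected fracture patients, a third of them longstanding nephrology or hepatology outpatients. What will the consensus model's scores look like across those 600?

Expect most of the roughly 400 patients without chronic disease to score low, while the 200 kidney and liver patients shift upward and supply a disproportionate share of your false positives.

The question is whether the network can tell chronic abnormalities from acute ones, and with these inputs it has little to go on. A stable creatinine of 2.0 mg/dL earns two SOFA points, as does a bilirubin of 2.0 mg/dL or platelets below 100 × 10⁹/L. First-day medians don't reveal that these values are months old. Your labels reinforce the association, because with baseline set to zero, such patients count as septic whenever they get cultures and antibiotics. Normal temperature and white count will pull scores down somewhat, but fracture pain and stress can raise heart rate and white count too. Averaging ten models won't remove a bias they share.

How many cross your threshold needs measuring, so report the two groups separately. Where possible, use earlier results for baseline SOFA, and add change from baseline and comorbidities as inputs.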